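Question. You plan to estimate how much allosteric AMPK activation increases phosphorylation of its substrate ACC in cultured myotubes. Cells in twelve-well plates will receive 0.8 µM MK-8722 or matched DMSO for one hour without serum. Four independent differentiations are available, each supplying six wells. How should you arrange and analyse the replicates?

Model answer. The design assigns a drug's whole effect to one action. That fails if the exposure also injures the cells, and replication cannot remove such a bias. High doses of MK-8722 do this: 10 µM impairs respiration, so AMP can add indirect activation, with rising AMPK Thr172 phosphorylation as the warning.

This plan, however, uses under 1 µM for an hour in serum-free muscle cultures, where the drug stimulates signalling without detectable respiratory harm. An ordinary paired design is appropriate.

Within each differentiation, randomly assign three wells to drug and three to vehicle, and run them on the same blot. Divide phospho-ACC by total ACC and average each set of three. Analyse the four paired log ratios, reporting the fold change and its confidence interval with n = 4.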